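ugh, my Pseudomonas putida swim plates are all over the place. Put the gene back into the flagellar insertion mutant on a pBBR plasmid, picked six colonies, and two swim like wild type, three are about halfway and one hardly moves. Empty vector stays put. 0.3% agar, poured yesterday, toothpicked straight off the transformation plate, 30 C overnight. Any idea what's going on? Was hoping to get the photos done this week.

My bet is the picking. Colonies straight off a transformation plate give uneven inocula and can carry untransformed cells. Two full swimmers against a stationary empty vector suggest that the complementation works.

Restreak all six on selection today. Tomorrow, grow selective cultures, match them to an OD600 of about 0.5, and stab 2 µl halfway into the agar, in triplicate. Include antibiotic, since plasmid loss also shrinks halos, and put wild type and mutant with empty vector on each plate. Incubate upright and unstacked, checking from about 12 hours.

If the differences vanish, photograph those plates, which still fits this week. If the same clones lag, sequence their plasmids alongside a good one. Intact plasmids would point to expression level or a chromosomal change, so retransform a verified plasmid and, if necessary, try a weaker promoter.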